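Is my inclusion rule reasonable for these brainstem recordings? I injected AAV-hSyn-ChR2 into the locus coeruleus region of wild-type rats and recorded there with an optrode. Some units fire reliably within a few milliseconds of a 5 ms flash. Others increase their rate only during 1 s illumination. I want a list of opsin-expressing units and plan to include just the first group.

Yes, keep your rule. Timing cutoffs needlessly discard weak expressers when opsin is restricted to noradrenergic cells, which seem to suppress their neighbours. Even that finding varies among labs and needs checking locally, for instance by collision testing.

Your hSyn promoter, however, drives expression across neuron types, including nearby excitatory cells. A gradual rate increase could therefore be synaptic. Require short latency, low jitter, reliable spiking and matching waveforms as planned, and leave the units that respond only to long illumination off your list.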